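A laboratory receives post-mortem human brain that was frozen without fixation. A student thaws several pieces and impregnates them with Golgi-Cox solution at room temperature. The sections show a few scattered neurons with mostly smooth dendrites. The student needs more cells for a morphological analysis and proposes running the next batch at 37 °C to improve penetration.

**Question 1. Will the proposed change help?**

It will probably make things worse. Warmth speeds diffusion, but it also speeds autolysis, the self-digestion of thawed tissue. The sparse staining likely reflects cells decaying before the reagents reach them. Room temperature may already hide roughly three quarters of the neurons that cold would reveal.

**Question 2. How should the next batch be treated?**

The student should cut barely thawed tissue to 3 mm and place it at once in a chilled mixture of 1% mercuric chloride, 1% potassium dichromate and 1% potassium chromate. The closed jar stays in a dark ice-water bath for 30 days, with cold solution changes on days 1, 8, 15, 22 and 28.

**Question 3. What is the cost, and how is success judged?**

Filling is slower and visible dendrites are somewhat shorter. Completion is judged by spines and branching, because soma counts plateau first. Since the evidence is limited and mainly cerebellar, the student should compare cold and warm pieces from the same donor, region and depth.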